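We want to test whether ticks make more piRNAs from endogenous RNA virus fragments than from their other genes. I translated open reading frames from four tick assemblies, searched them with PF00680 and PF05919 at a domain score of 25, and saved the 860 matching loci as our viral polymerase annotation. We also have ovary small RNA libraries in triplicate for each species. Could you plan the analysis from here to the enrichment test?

Your result depends most on whether those loci are viral. Both profiles have had reverse transcriptase (RT) relatives in their source alignments, so even an excellent match may be an RT instead of an RNA-dependent RNA polymerase (RdRp). Tighter score or coverage limits cannot be trusted to fix that. Since retrotransposons are major piRNA sources, mislabelled RTs could create the very enrichment you are testing for.

1. Infer a tree from each profile's source alignment. Label RdRp and RT groups using members with established functions or domains.

2. Where both occur, run hmmbuild on each group separately, withholding some known RTs and RdRps as controls. A clean alignment needs no splitting, but its hits still need comparing against RTs.

3. Score all 860 translations against both profiles and calculate D = RdRp bit score − RT bit score. Keep positive values and set near ties aside. Run the controls through the procedure to decide how close is too close.

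4. Remove survivors with a strong BLAST match to RT or an RT-like PalmScan core. Matching an uncharacterized tick protein is no reason for removal, because it may itself be viral.

5. Require at least two of the following: a PalmScan RdRp core, a Foldseek bit score above 100 between the predicted structure and an RdRp, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to the nearest known RNA virus. These are rules of thumb and are not independent. Include RTs in that tree, or every candidate will sit beside a virus.

6. Confirm integration from tick flanking DNA, and report the number remaining after each step.

7. Map your piRNA-sized reads, treating multimappers consistently. Compare counts normalized for length and library size between confirmed loci and other genes, keeping RT loci as a separate class.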